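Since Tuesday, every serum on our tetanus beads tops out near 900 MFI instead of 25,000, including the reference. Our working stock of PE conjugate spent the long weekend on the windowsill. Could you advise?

The conjugate has almost certainly been damaged by light and warmth. PE bleaches readily, and a bad reporter lowers every sample, including the reference. Discard that working stock after troubleshooting, and make a fresh dilution from a vial kept dark at 2 to 8 °C, using your validated concentration (typically 2 to 4 µg/mL).

To confirm, run a few reference dilutions and blanks with the old and fresh conjugates side by side on the same beads. If the fresh one restores about 25,000 MFI, you have your answer. If both stay low, check the following in order:

- The replacement may also be compromised, so try an unopened vial or borrow a working anti-IgG PE.
- The reader may have a reporter channel fault or changed settings. Run calibration and verification, and check that the gain setting is the same as last week.
- The beads may have deteriorated or been swapped on Tuesday. Test another lot, and recouple if only that lot gives a normal signal.

Repeat every plate run since Tuesday, because rescaling to the reference cannot recover the lost sensitivity. Adding more of the damaged conjugate is not a reliable fix either. In future, dilute only what you need for the day in an amber or foil-wrapped tube, and never freeze PE. If you need a new lot, titrate it against the reference before running study samples.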